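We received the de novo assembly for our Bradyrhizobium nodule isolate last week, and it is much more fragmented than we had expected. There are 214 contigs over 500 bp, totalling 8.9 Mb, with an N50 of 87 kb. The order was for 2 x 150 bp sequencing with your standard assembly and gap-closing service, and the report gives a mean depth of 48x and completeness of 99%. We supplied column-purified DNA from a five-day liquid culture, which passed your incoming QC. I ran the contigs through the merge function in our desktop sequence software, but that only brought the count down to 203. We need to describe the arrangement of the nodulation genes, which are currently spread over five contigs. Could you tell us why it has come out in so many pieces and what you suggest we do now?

The most likely cause is repeated DNA that 150 bp reads cannot span. Bradyrhizobium often carries many insertion sequences, typically 1 to 3 kb long and concentrated in the symbiosis island, where the nodulation genes lie. The assembly breaks wherever those copies cannot be distinguished. High GC content may add some coverage gaps, but 8.9 Mb, 48x and 99% completeness indicate a sound draft, with nothing suggesting a problem with your DNA.

We recommend adding long reads, as more short reads would gain little.

- Extract fresh DNA from a late-log culture of the same stock, washing the cells in 1 M NaCl to reduce polysaccharide. Use a high molecular weight method without vortexing, aiming for 2 to 5 micrograms, mostly above 20 kb.
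- Obtain about 50 to 100x Nanopore or 30x PacBio HiFi coverage.
- Assemble the long reads and use your existing reads for polishing. This usually gives a complete chromosome and any plasmids.

If you only need the nodulation region, you could order the five contigs against a close complete reference, then confirm the joins by long-range PCR and sequencing. This is economical when the gaps are only a few kilobases.

Please use the original 214 contigs meanwhile, because the desktop merges may have joined different repeat copies and created a false gene order.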